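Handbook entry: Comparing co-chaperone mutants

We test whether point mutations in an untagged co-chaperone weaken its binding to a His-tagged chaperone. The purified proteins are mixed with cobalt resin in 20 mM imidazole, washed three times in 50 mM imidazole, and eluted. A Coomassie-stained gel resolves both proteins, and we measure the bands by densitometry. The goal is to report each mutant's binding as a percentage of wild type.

1. **Give every binding reaction the same amount of chaperone.** Also fix the resin volume, washes and fraction of eluate loaded, because the comparison rests on equal inputs.

2. **Include chaperone alone.** This lane shows how much survives the washes without a partner.

3. **Run each co-chaperone without chaperone at every dose.** Variants can stick to resin differently. Use several doses if possible.

4. **Convert bands to pmol.** Put standards of both proteins on the same gel, since proteins stain differently.

5. **Subtract background and compare at matched doses.** Bound co-chaperone is the amount recovered with chaperone minus the amount recovered without it. Percent binding is 100 × bound mutant / bound wild type. For a per-chaperone value, divide by the input.

6. **Do not assume the chaperone band is a loading control.** This step matters most. Imidazole washes can strip tagged protein, and a bound partner may help it stay. Wild type then gets the larger denominator, and division cancels part of the difference you want. If wild type retained twice as much chaperone as a mutant did, division would double that mutant's score.

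7. **Plot recovered chaperone separately, including the chaperone-only lane.** How often partners affect retention is unknown, so check your pair in independent replicates. If recovery consistently follows dose or variant, keep the step 5 values and handle scatter by replication. A rise only with wild type itself supports binding. If recovery matches chaperone alone apart from random scatter, dividing by it is reasonable and may reduce noise.

8. **Calculate the comparison both ways.** This shows how much the denominator matters. When retention depends on the partner, the band ratio describes only the composition of what stayed on the resin.

9. **Confirm defects with another capture method, such as biotinylated co-chaperone on streptavidin.** Your percentages reflect both binding and retention, so they are semiquantitative and may differ between formats.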